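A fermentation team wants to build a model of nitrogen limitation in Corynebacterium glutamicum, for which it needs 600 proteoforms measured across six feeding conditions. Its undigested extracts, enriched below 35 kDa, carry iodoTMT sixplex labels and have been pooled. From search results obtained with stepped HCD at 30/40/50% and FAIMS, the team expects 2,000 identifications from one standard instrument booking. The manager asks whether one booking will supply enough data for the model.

**Question 1. Will the present plan meet the target?**

It probably will not. The model needs complete measurements, and their number equals identifications × cysteine-containing fraction × reporter completeness. Only around 40% of identified bacterial proteoforms have a cysteine to label. Of these, stepped HCD gives all six reporters for about a quarter, because reporter release from intact proteins takes far more energy than sequencing does. The forecast is 2,000 × 0.4 × 0.25 = 200, even if every measurable ratio is accurate.

**Question 2. How should the data be acquired and processed?**

The essential change is to take two MS2 scans of each precursor, with CID at 25% normalized energy for identification and HCD at 80% for reporters. Keep FAIMS, stepping its compensation voltages; more negative values favor smaller proteoforms. Isolate at 2 m/z, since wider windows increase ratio compression and much narrower ones sacrifice yield.

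Next, combine reporter intensities from all scans whose deconvolved precursor masses agree within 10 ppm and 30 seconds, including unidentified scans. FLASHDeconv can do this. Finally, discard proteoforms missing any channel or lacking cysteine, as reporters on the latter point to co-isolation.

**Question 3. What should the manager book?**

Allowing for 30% fewer identifications and completeness near 60%, the revised forecast is 1,400 × 0.4 × 0.6, or about 340. One booking still falls short. Separating the pool into ten gel fractions might double that, narrowly meeting the target for seven or eight times the instrument time.

These planning values come from a single instrument, so a pilot should precede the commitment. Put its observed completeness among cysteine-containing identifications into the formula. Check compression separately by mixing a proteome labeled at known ratios with a second one labeled equally in all channels, and seeing how far the known ratios flatten.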